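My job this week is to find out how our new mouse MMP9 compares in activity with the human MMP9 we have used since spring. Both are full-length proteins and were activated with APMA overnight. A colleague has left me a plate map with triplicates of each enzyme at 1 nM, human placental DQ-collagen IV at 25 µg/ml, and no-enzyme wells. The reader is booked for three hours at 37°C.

The word that catches my eye is "human" on the collagen vial. These enzymes are only about 75% identical, and I cannot assume that both will cut it. I expect a steady climb from the human wells and a blank-level line from the mouse wells, even with healthy enzyme. A ratio of those slopes would wrongly suggest that we bought dead protein.

I will make the real comparison on 25 µg/ml DQ-gelatin over 30 minutes, with dilutions around 0.25 nM for human and 1 nM for mouse. Wherever initial rates are proportional to concentration, I will subtract the blank slope and divide by enzyme concentration. Those are the numbers to report.

I will still run the collagen plate, since the mouse negative has little published support and no stated detection limit. Human activity on that lot, together with mouse activity on gelatin, would pin a flat trace on the pairing. It would not tell me whether mouse MMP9 struggles with human collagen specifically or with collagen IV generally.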